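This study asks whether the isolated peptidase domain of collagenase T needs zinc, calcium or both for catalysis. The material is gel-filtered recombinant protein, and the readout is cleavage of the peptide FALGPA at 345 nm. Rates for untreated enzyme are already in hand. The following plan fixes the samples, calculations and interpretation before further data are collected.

**Samples.** Enzyme will receive 10 mM EDTA or mock treatment overnight at 4 °C. After desalting into 250 mM Tricine, 400 mM NaCl, pH 8.2, each will receive no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both. We exclude 1,10-phenanthroline, the obvious zinc chelator, because it removes about half the activity in a way that neither metal nor the pair reverses.

**Calculation.** Independently repeated triplicates spanning 0.03 to 3.5 mM substrate will be fitted to v = Vmax[S]/(Km + [S]). Recovery is each Vmax divided by that of mock enzyme given both metals. An unsupplemented reference could inflate recovery twofold.

**Interpretation.** We anticipate roughly fourfold rescue with both metals, little with either alone, and a nearly unchanged Km. Residual activity will not disqualify a preparation, since overnight chelation normally leaves some. Stripped enzyme assayed in 1 mM EDTA will define the lowest baseline.

**Verification.** Findings differ among laboratories, so a pilot will check reversibility first. Conclusions will cover only this domain, substrate and treatment time.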